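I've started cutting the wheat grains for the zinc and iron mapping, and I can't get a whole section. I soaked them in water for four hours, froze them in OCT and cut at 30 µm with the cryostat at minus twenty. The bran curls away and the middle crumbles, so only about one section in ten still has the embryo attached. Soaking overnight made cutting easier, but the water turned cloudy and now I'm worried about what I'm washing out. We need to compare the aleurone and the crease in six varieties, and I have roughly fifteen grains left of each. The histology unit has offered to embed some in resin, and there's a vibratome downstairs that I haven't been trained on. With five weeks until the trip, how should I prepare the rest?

I'd keep the cryostat, but support each section with tape and cut across the middle of the grain. Transverse sections show both aleurone and crease, so you don't need the embryo. Drop the overnight soak: the cloudiness is probably starch, but soaking can also move zinc and iron.

Practise on shop-bought wheat. Soften grains on damp filter paper for two to four hours at 4 °C, then freeze in OCT. Press Kapton tape or Kawamoto cryofilm onto the trimmed face and cut slowly at 30 to 50 µm with a fresh blade. If the middle still crumbles, try minus fifteen. Freeze-dry the sections on their tape, held flat, and map them on it.

If that isn't working within a week, have histology embed three dry grains per variety in epoxy, without fixation or solvent steps. A geology lab can then grind them, without water, to about 100 µm. These hold together well, although the thickness blurs the aleurone slightly. Book this fallback now. I'd skip the vibratome, since its usual water bath risks more leaching.

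Aim for three grains per variety, all prepared identically, because signal depends on thickness. Keep at least five of each untouched, and take blanks of tape, OCT and any resin. Bring a dry grain halved with a razor too, to check whether your preparation moved the metals.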